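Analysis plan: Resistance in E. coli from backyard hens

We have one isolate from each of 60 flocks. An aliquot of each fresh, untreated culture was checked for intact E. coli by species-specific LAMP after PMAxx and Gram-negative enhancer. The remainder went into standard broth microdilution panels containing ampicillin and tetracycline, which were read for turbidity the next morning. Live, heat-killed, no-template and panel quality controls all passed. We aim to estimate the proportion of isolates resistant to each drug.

Both sets of measurements will be interpreted conventionally. Enhancer can produce false susceptibility when dye is applied after ampicillin exposure and lost amplification determines the call. That design requires drug-specific dye conditions and exposed reference strains. In this survey, dye touched only untreated aliquots, and susceptibility was measured by growth. No additional dye validation or reclassification is therefore planned.

Isolates with a positive identity reaction and adequate growth in the drug-free well will be included. For each antibiotic, the minimum inhibitory concentration will be the lowest concentration that prevents visible growth. Panels with contamination or uninterpretable skipped wells will be repeated, and any exclusions will be reported.

We will assign categories using one prespecified edition of the CLSI breakpoints, keeping intermediate results separate. For each drug, the resistant proportion will equal resistant isolates divided by isolates with a valid result, presented with a 95% Wilson interval. Resistance to both drugs will be summarized in the same way. Each flock contributes one isolate, so no within-flock adjustment is required.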